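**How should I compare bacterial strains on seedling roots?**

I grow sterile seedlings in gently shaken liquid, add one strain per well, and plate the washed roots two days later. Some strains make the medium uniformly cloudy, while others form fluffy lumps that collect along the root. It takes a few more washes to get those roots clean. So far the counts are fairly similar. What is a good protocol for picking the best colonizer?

**Best answer:** A root count is produced in two stages: bacteria build up on the root, and washing decides how many reach your tube. Aggregating strains can make biofilms thicker than the root itself, and most of that can tear off. Your extra washes are probably discarding real colonization, which no later sonication can recover. Loose aggregates may also seed other roots, so measure that ability too.

1. For each strain, colonize two groups of six or more matched seedlings for 48 hours, plus spares for photographs.
2. Dip every seedling slowly in fresh medium twice. **Stop there, even if lumps remain.**
3. Photograph the spares in the well and again after dipping to see which strains shed.
4. Harvest the first group for direct counts.
5. **Put each intact seedling from the second group next to a sterile seedling in fresh medium.** Note which is the donor, and add no other bacteria. Shake at about 90 rpm for 48 hours, then dip and harvest the recipient.
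6. Measure each harvested root and vortex it for five minutes with glass sand in 1 mL of saline. Look under a microscope for surviving clumps or chains, since both depress counts.
7. Plate dilutions. Colony-forming units per mm equal (colonies × dilution factor × suspension volume) ÷ (plated volume × root length in mm).

Order the strains by mean log count in each assay. If the orders match, take the top strain. If they differ and your photographs show major losses, read the direct counts as minimums and lean on the recipient counts. Those reflect donor load, dispersal, attachment and growth together, and they also suffer washing losses. If you can label your finalists, compete each one-to-one against a common reference.

The support for this comes from hydroponic descendants of a single Bacillus strain, and there is no correction factor, so do the imaging for your own organisms. Direct counts may be enough if little washes off or you specifically want firm attachment. Test soil persistence and plant benefit separately in pots.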